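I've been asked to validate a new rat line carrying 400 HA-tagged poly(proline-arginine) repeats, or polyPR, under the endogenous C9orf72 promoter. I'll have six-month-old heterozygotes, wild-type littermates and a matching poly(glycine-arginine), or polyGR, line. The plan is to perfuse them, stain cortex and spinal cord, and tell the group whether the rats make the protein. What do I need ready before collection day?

Above all, I must save unfixed tissue from each rat for an immunoassay on denatured lysate. In mice of this design, polyPR can be expressed, and motor neurons lost, while both anti-HA and anti-PR immunofluorescence show nothing. That is known from one heterozygous mouse line at six months, so in rats it is something to check for.

I'll homogenize the saved tissue in RIPA with 2% SDS and inhibitors, sonicate, and spin at 13,000g for 20 minutes at room temperature. The supernatant goes into a Meso Scale Discovery sandwich assay with the anti-PR antibody PR32B3 at 2 µg/ml for capture and detection. Wild-type lysate sets background, and polyGR lysate tests specificity.

I'll fix the remainder and stain with anti-HA and PR32B3, including wild-type sections, polyGR sections for the tag and, ideally, known polyPR aggregates. A failed positive control means repairing that stain first.

If both methods are negative, I'll check transcript, repeat integrity and assay sensitivity. If only the lysate is positive, I'll report polyPR as expressed with unknown localization and keep the rats for phenotyping.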